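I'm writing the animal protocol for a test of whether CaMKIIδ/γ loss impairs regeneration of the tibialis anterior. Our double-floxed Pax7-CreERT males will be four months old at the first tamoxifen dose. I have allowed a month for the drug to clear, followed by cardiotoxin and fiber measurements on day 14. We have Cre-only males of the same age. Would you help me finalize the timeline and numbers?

The fibers you measure are built by satellite cells that sat quiescent until injury, carrying protein made before tamoxifen. For CaMKII, that supply can apparently last three months or more. The observation is preliminary, and you can check it in freshly sorted cells, but your month could easily leave a real effect hidden. Make the cells divide away their supply first by requesting two injuries for both genotypes.

Pilot the dosing, since it was developed for four-week-olds: six consecutive days of tamoxifen, followed by weekly doses through week 8. Give the depleting cardiotoxin injection then. Reserve extra males for week 16, to provide baseline fiber areas, Pax7 counts, and myoblasts from the healed muscle. Their western blot must show CaMKII loss relative to controls before you continue. If it doesn't, look for fibroblasts or cells that escaped recombination. Next, inject the same tibialis again and take your primary measurement from whole sections at week 18.

Budget six to eight males per group for that endpoint. Expect a reduction of around an eighth at best guess, as your muscle and sex may behave differently. Describe it as an effect of deletion in both fibers and satellite cells.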